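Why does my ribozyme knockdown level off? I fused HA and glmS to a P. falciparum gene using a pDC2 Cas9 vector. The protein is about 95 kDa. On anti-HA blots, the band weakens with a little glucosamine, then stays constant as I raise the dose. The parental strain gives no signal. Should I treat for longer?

First blot a stage-matched line expressing the same Cas9 without any tagged target, and confirm that it shows a 168 kDa band. Check your map too, because pDC2 vectors often encode 3xHA-Cas9. This can outlast selection and give a presumed fragment near 95 kDa, which would ignore glucosamine and be missing from your parent. Evidence is limited, so test your own line.

Use a long gel and view the full membrane. Quantify only the glucosamine-responsive band absent from both controls. If it will not separate, use a target-specific antibody.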